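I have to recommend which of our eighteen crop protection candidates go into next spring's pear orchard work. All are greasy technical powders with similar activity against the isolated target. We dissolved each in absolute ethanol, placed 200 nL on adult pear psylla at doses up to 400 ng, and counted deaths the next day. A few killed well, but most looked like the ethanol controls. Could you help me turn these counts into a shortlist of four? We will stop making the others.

Hold off on dropping anything, because these counts may rank delivery as much as potency. A lipophilic compound can dissolve completely in ethanol and still do little on an insect. A trace of nonionic surfactant can lower its apparent LD50 tenfold or more, enough to reorder your list. Retest with 0.01% Tween-80 in every dose and control before trying larger doses or another solvent.

1. Bring 100 µL of Tween-80 to 10 mL with absolute ethanol. Dilute this 1% stock hundredfold in ethanol to make the vehicle.
2. Dissolve each candidate in that vehicle. Dose in ng divided by droplet volume in nL gives mg/mL, so your top dose needs 2 mg/mL.
3. Make threefold dilutions in the same vehicle, giving about 400, 133, 44, 15 and 5 ng. Run a pilot and recenter the range. Include the candidates that already worked, since they may shift too.
4. Place 200 nL on the abdomen of each chilled adult, using about ten per dose in each of three cohorts. Treat controls with the complete vehicle.
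5. Alongside these, repeat the top dose in plain ethanol with its own control. Killing that appears only with Tween-80 shows that formulation was limiting.
6. Score at 24 hours, requiring control mortality below 10%. Calculate (T − C)/(1 − C), where T and C are the treated and control proportions dead, and fit the curves.
7. Choose your four from the new LD50 values and confidence intervals, stating the vehicle beside each. For candidates that fail both ways, consider other adjuvants or solvents, higher doses, synergists or injection before calling them inactive.

Better spreading and uptake on cuticular wax is the likely explanation, but it is unconfirmed. The evidence covers few compounds, and 0.01% may not be optimal. Step 5 will show whether it helps your series and whether pear psylla tolerate it.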